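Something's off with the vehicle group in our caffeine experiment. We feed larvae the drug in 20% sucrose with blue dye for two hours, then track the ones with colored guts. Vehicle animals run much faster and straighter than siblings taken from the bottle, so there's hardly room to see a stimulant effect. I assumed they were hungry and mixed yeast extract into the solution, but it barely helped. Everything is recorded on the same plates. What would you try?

My best bet is thirst. At roughly 0.6 M, 20% sucrose can draw water from larvae, making them crawl faster and straighter, and yeast extract doesn't relieve that. I'd try these in order:

1. Deliver the caffeine and dye in normal food or yeast paste, with matched vehicle food. Recheck the dose response, because intake will change.
2. If you need liquid, drop to about 5% sucrose in a thin film. Keep the yeast extract, since hunger also speeds crawling.
3. Rinse everyone briefly and identically and allow five minutes on plain agar, since handling alone changes crawling.

To check, give vehicle larvae 15 minutes on water-soaked paper. If they slow toward bottle speed while those left on sucrose stay fast, that points to thirst.

Otherwise, compare bottle siblings with larvae given two hours on dyed food, 5% sucrose or 20% sucrose. If only 20% runs fast, blame concentration. If both liquids do, blame soaking or lack of solid food. If all three do, check handling, dye and selection for blue guts.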